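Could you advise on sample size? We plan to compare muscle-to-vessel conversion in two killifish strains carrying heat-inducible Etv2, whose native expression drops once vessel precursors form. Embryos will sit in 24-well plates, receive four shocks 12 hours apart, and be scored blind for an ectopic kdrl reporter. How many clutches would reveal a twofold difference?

That calculation needs a baseline response, and yours will come from a single, intensive regimen. Biological yields often peak at moderate stimulation and deteriorate above it. Vessel networks on chips, for instance, become usefully tumour-like with some tumour-conditioned medium but perfuse unreliably with more, probably from overstimulation.

Your shock count is the corresponding dose. If it drives both strains towards zero, they will look alike however many clutches you raise.

A factor meant to act briefly can undo its own effect when induced repeatedly. Zebrafish fast muscle gives robust ectopic kdrl:GFP after one Etv2 shock and essentially none on your schedule. I can only suspect this in killifish, since cultured human cells convert during several days of continuous ETV2.

First locate each strain's responsive stage with single shocks. Then compare one, two and four, matching starting and imaging stages and heating siblings without inducible Etv2 equally. If feasible, add continuous induction with and without withdrawal. Calculate your sample size from the mean and between-clutch variation on the schedule that gives lasting conversion in healthy embryos.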